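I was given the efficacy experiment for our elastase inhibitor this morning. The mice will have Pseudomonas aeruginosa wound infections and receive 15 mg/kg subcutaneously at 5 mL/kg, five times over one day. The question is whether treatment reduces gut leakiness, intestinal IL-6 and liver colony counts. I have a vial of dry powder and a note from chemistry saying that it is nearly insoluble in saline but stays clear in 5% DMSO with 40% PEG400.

A clear solution is tempting, but I first need a liquid that leaves the infection alone. PEG400 blocks growth of this organism at roughly 35%, and 5% DMSO already slows it. Together they can reduce gut leakiness, cytokines and organ counts, even when injected far from the wound. Those are all my readouts.

Would a matched control save me? It would show what the drug adds, but if the solvent has removed much of the disease, a good inhibitor could add almost nothing. Comparing with untreated mice would instead credit the drug with the solvent's work.

I need 15 ÷ 5 = 3 mg/mL. I will stir the powder into 10–20% w/v hydroxypropyl-β-cyclodextrin in water, check pH and tonicity, sterile-filter it, and assay concentration and stability.

The animal evidence comes from one model and does not establish that cyclodextrin is inert. I will therefore run growth curves, then pilot five doses of blank vehicle against saline in infected mice. I will proceed, with both controls, only if the difference is small beside the benefit I expect.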